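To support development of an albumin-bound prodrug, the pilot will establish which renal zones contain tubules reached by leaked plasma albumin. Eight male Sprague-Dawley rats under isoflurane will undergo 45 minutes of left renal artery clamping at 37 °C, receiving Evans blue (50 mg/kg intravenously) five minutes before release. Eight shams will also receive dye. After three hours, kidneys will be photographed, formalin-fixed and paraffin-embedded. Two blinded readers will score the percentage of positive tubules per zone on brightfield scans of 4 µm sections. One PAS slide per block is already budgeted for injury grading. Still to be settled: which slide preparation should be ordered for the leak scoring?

The preparation must make leaked albumin visible in individual tubules on a brightfield scan. Sharing the PAS slide would be cheapest, but magenta casts and brush borders, together with haematoxylin, would obscure a faint blue tracer. PAS-positive casts also contain uromodulin and do not establish the presence of albumin.

An unstained section removes the competing colour, leaving the question of whether enough dye remains to see. The dose gives an initial plasma concentration of roughly one millimolar. Across 4 µm, even that would absorb only about a tenth of the light at the dye's peak wavelength, and most tubules will contain much less. Evans blue is also bound noncovalently, so fixation and processing may remove some. A kidney that photographs deep blue through millimetres of tissue could therefore yield almost colourless sections, with only dense casts scoring positive. That would distort the zonal map. Fluorescence on frozen sections would be more sensitive, but requires different tissue handling and imaging.

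Albumin itself is crosslinked in place by formalin and can be detected with an amplified chromogenic stain in the planned blocks. Healthy proximal tubules take up some filtered albumin, and unperfused vessels will stain strongly. Neither prevents scoring, because vessels are anatomically distinct and the shams establish the normal granular pattern against which luminal or diffuse cellular staining can be judged.

The shams cannot, however, account for background created by injury. Clamped kidneys will contain necrotic debris that can bind antibodies nonspecifically, along with trapped red cells carrying peroxidase activity. Both concentrate in the outer medulla, where they could imitate a real zonal signal.

The order should be one section per block, adjacent to the PAS section, stained for rat albumin using peroxidase-blocked polymer detection, DAB and light haematoxylin. A matched nonimmune IgG control on clamped tissue should accompany the run. Evans blue will serve the gross photographs. Confidence is high that this will map albumin-exposed tubules more reliably than residual dye colour.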